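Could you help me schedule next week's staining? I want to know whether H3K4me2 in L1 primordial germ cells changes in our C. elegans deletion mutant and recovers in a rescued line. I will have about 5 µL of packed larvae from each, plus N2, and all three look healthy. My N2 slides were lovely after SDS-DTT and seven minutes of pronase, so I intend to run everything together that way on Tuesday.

Allow half an hour for digestion, and expect the tubes to finish separately. Your seven minutes applies only to N2. Other healthy strains may need 15–30, for unknown reasons. A slow mutant beside a fast rescued line could give you convincing but false loss and rescue, while a long treatment for everyone could shred N2.

Pilot all three on Monday, since those figures are only one laboratory's working experience.

On Tuesday, follow your usual SDS-DTT treatment and washes with 100 µL of 15 mg/mL pronase E at room temperature, syringing through a 25-gauge needle a few times a minute. Above all, check 1–2 µL of each suspension every few minutes. As soon as broken pieces and dusty-looking single cells increase, give that tube 900 µL L-15 with fetal bovine serum. Note its time, wash twice and fix.

Should one line stay whole through 30 minutes, draw no conclusion from its blank nuclei and try an independently constructed line. Otherwise, confirm somatic staining and compare germ-to-nearest-somatic intensity ratios, averaged per worm, provided your deletion leaves somatic H3K4me2 unchanged.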